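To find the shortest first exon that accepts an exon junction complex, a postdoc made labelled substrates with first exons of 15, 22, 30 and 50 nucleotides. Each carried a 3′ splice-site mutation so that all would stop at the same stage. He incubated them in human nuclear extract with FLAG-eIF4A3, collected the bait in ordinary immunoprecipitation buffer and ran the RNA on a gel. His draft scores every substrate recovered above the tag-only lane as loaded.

This scoring could put the minimum length too low. Under gentle conditions, eIF4A3 brings down stalled substrates even when they have no deposition site, probably by way of spliceosomal proteins.

He should rerun the series with FLAG-eIF4A3 and, separately, FLAG-Y14 present throughout splicing. Half of each reaction goes into his usual buffer, and half into that buffer with 1% Empigen BB for binding and each wash. Crosslinking is unnecessary. The closed eIF4A3–MAGOH–Y14 clamp resists Empigen well enough for Y14 to retrieve RNA through its partners, while eIF4A3 that was only recruited lets go.

For every length, he should subtract tag-only background from the pulldown, divide by the input signal and multiply by the fraction of input loaded. A substrate counts as loaded when both baits recover it in Empigen. The 50-nucleotide exon should pass, whereas the 15-nucleotide exon should appear only with eIF4A3 in ordinary buffer. The intermediate lengths must be determined by experiment. Because resistance is established only qualitatively, he should compare Y14 yields between buffers on the longest exon before interpreting faint bands.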